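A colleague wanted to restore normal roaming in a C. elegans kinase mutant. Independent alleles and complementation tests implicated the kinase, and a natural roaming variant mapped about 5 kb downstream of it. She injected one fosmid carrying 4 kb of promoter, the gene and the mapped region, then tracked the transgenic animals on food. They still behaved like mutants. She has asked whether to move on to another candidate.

Repeat the injection with overlapping fosmids that together extend about 25–40 kb on each side of the kinase gene, including upstream. Use roughly 10 ng/µL of each, with single-clone and marker-only controls. Her clone covered the place where strains differ, but essential regulatory sequence can be invariant and much more distant, so its failure does not exclude the kinase. If the combination restores roaming, trim each end and confirm that disrupting the kinase removes rescue. Those lengths are based on just one locus, and trimming will establish her own requirement.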